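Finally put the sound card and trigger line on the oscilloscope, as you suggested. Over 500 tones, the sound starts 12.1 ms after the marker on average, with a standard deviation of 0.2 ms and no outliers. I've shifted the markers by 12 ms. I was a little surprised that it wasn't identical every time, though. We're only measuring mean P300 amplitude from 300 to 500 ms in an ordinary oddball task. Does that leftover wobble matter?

No, it doesn't matter. A standard deviation of 0.2 ms is excellent, and a little variation is normal because the sound card and trigger line aren't perfectly synchronized. Your jitter is a thousandth of the measurement window, and the P300 itself varies by tens of milliseconds between trials, so the effect on mean amplitude is negligible.

Report the 12.1 ms delay, its standard deviation and your correction in the methods, and measure again if you change the hardware, audio driver, buffer size or presentation software. You're ready to record.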